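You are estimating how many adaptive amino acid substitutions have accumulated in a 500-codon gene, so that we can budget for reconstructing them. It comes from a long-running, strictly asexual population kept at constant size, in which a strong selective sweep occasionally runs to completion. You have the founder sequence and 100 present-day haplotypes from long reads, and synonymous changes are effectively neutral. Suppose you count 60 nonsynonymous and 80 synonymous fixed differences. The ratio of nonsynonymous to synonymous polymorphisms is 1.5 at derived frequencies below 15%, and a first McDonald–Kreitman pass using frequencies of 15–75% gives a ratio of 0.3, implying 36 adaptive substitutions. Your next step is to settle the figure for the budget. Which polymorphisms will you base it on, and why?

The first pass takes 80 synonymous differences, multiplies by 0.3 to predict 24 nonadaptive replacements, and subtracts those from 60 to get 36. Discarding rare variants is standard, because their ratio of 1.5 suggests deleterious mutations that will seldom fix. For 36 to be wrong, something would have to make that discarded class matter.

The founder sequence largely removes errors in identifying the derived state, and constant size removes the usual demographic worry. Synonymous changes are neutral by assumption. Repeated hits could hide some substitutions, but that is probably a modest correction. Adaptive variants at intermediate frequency are possible, though strong, occasional sweeps should seldom be caught midway.

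Strict asexuality is different. A strong beneficial mutation anywhere in the genome fixes the entire haplotype on which it arose, including mildly deleterious passengers. If that haplotype is approximately a random draw, a variant at five percent frequency has about a five percent chance of being carried along. Rare replacements therefore do fix, and the first pass credits their excess to adaptation.

Are sweeps frequent enough for this to matter? If anything like 36 adaptive changes fixed in this gene alone, there were probably dozens of sweeps, against only 80 synonymous fixations. Hitchhiking is thus plausibly a major route to fixation. Yet pooling all polymorphisms equally would overcorrect, because a singleton is much less likely to be captured than a common variant. Each should count in proportion to its frequency.

I would base the figure on polymorphisms at all frequencies, weighted by derived frequency. Sum the nonsynonymous frequencies, divide by the synonymous sum, multiply by 80 and subtract from 60. The two binned ratios cannot supply that number, but a weighted ratio of 0.5, for illustration, would give 20, and 0.75 would give none. Before fixing the budget, check that the rare variants have solid read support, since sequencing errors would inflate the correction. I am fairly confident that 36 is too high, but less sure of its replacement, because your sample is one genealogy at one point between sweeps, and any fixation by drift makes this correction somewhat too severe.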